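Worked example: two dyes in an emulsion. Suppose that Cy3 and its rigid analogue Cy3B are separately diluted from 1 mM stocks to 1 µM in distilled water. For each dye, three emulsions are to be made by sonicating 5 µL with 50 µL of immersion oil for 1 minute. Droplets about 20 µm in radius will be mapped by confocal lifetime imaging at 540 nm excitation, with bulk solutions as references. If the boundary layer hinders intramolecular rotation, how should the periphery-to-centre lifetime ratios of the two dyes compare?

I'll start with how each dye loses its excitation. Cy3 can twist about its methine chain, a fast nonradiative route that keeps its lifetime in water near 0.2 ns. Cy3B has that chain locked by rings and already lives roughly 2.5 ns. Hindering rotation therefore has plenty of room to lengthen the first lifetime and almost none to lengthen the second.

Confocal lifetime imaging was established on solutions and thin biological specimens, where the refractive index is fairly uniform and photons come from where the focus is supposed to be. Do I have that here? With water at 1.33 inside oil at about 1.52, I don't. Refraction and reflection will mix positions over roughly the outer two or three micrometres. That would trouble me if I wanted the layer's thickness, but mixing cannot create a long lifetime where none exists. It can dilute the Cy3 contrast without reversing it.

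I also wonder whether the oil changes lifetimes by another route, since a higher index speeds radiative decay. Using an index-squared estimate, even complete immersion in oil would raise the radiative rate by only about 30%, and dye on the water side should see less. That could shorten the bright Cy3B's edge lifetime by roughly several to ten percent. It would barely affect Cy3, whose decay is mostly nonradiative, so it cannot mimic a selective lengthening.

Finally, Cy3's central lifetime may be close to the instrument response width. I would fit with the measured response and compare with the bulk reference, but an error here mainly changes the size of the ratio.

I therefore expect Cy3's periphery-to-centre ratio to be clearly above one, and Cy3B's to be near one or slightly below, with both centres close to their bulk values. How high Cy3 goes depends on the share of edge photons coming from hindered molecules. That contrast would support restricted rotation at the boundary.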